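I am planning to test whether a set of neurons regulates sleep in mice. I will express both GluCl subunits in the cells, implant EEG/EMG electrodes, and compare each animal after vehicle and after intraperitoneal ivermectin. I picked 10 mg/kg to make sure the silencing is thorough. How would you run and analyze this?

Sleep recorded after ivermectin reflects the drug as well as the silencing. Your dose can increase waking and reduce NREM and REM without functional channels, making neurons look sleep-promoting. Start at 5 mg/kg, since 2.5 mg/kg may be too weak. This narrow range has limited support, so verify that your dose silences the cells and leaves sleep intact in identically operated mice expressing only β. Give both groups vehicle and then ivermectin. Estimate silencing as the two-subunit group's change minus the β-only group's change, and test the group × treatment interaction.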